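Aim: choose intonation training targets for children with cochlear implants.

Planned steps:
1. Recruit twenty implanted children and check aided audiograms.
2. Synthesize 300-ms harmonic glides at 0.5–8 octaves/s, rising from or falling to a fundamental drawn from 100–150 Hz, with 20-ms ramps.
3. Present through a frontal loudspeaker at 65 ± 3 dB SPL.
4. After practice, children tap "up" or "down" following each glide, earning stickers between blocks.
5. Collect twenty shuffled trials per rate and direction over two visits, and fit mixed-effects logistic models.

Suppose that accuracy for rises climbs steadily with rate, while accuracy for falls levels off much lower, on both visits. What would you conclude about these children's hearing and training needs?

Before attributing the asymmetry to the children, I want to know what else changes when a glide gets faster. With duration fixed at 300 ms, the excursion grows from 0.15 to 2.4 octaves. The fastest rises therefore end at roughly 530 to 790 Hz, whereas every fall ends at 100 to 150 Hz, whatever its rate.

Now I imagine a child who cannot follow direction and simply taps "up" when the ending sounds high. Rises become steadily easier as their endings climb. Falls always end in the same low range, overlapping with the slow rises, so their accuracy stays wherever the child's response criterion puts it. Attending to average pitch would hold falls back further, because faster falls sound higher overall. The random base frequency spans only about 0.6 octave, too little to hide these cues. This strategy is especially plausible with implants, where temporal pitch weakens above roughly 300 Hz but shifts in stimulation across electrodes can still signal a high sound.

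Could the delivery be responsible instead? The ramps are identical at both ends and brief, so they should not favor a direction. The loudspeaker and processor may attenuate low fundamentals, and automatic gain control treats onsets differently from endings. Those effects could contribute, but I do not need them to explain the pattern. Stickers between blocks do not reward either answer, and agreement across visits would be expected from a stable strategy as much as from a deficit.

I would not conclude that these children hear falls poorly or need training focused on them. I am confident that the confound exists, though unsure how much of the result it explains. Before choosing targets, I would retest with rises and falls centered on the same widely varied frequencies, chosen independently of rate, and check whether direction predicts responses once final pitch is accounted for.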